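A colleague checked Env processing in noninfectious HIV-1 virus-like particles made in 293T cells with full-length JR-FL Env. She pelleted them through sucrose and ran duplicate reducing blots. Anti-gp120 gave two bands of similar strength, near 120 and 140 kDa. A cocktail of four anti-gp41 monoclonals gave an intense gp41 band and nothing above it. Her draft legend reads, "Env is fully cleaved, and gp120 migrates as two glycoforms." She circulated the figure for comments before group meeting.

The legend claims more than the blots show. Free gp41 demonstrates that some Env was cleaved, but its intensity does not show that the cocktail can detect gp160. Several antibodies together can miss precursor, and precursor can run near 140 kDa. The upper band is probably uncleaved Env, in which case bands of similar strength would mean roughly half cleaved.

I recommend the following work, with priority on the first item.

1. Confirm that the construct retains the 2F5 epitope in the membrane-proximal external region (MPER), then probe a parallel blot with 2F5 at 2 µg/ml. Include Env-free particles and known gp160 in an amount comparable to the upper band. Specific staining of the upper band with none of the lower supports precursor, even if it is faint. If control gp160 goes undetected, an empty sample lane is uninformative.

2. Denature and reduce an aliquot, digest it to completion with PNGase F, and probe with anti-gp120. Her glycoform interpretation predicts one product near 60 kDa. Precursor adds another near 90 kDa. Endo H is unsuitable because it can leave both species around 90 kDa.

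3. Blot with lectins at about 2 µg/ml. GNA should favor the upper band if it carries immature, mannose-rich glycans. AAL, which binds fucose, often favors the lower band but may stain both. A difference in sugars would not show that the bands share a polypeptide.

4. After assigning the bands, calculate lower/(lower + upper) from unsaturated anti-gp120 signals with background removed. Leave the anti-gp41 intensities out. Transfer, antibody binding and gp120 shedding all make this an estimate.

The evidence for this cocktail failure is limited and its cause is unknown, so her own controls matter. For now, the legend should say "gp120 and putative uncleaved gp160." If the checks agree, she can report a mixture of cleaved and uncleaved Env in the pellet. Vesicles also pass through sucrose, so the precursor is not necessarily on the particles.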